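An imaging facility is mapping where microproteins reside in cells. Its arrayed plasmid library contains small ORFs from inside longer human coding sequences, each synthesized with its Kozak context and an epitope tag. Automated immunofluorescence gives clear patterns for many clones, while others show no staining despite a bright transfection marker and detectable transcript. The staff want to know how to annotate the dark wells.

1. Can the dark wells be labeled as unstable or untranslated products?

No, they should be marked as unresolved. Each ORF was separated from upstream sequence that may help scanning ribosomes recognize its start, so a stable protein might simply never be made. The bright wells show only that those other ORFs manage alone.

2. Which follow-up is most informative?

Rebuild each dark clone with all native sequence from its transcript's 5′ end, even if that adds upstream AUGs, because the net effect can still be positive. Also make a version with those AUGs mutated, which may yield more. Leave the tag and 3′ sequences unchanged, image all three designs at the same settings, and measure their mRNA. Verify new staining with a mutant lacking the microprotein's start codon. Nobody knows how often this rescue works, so begin with a few clones.

3. Could synthetic mRNA or an extract speed up the retest?

Neither can stand in for the library's plasmid transfection. The longer leader may help less on delivered mRNA and may actually lower output in an extract.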